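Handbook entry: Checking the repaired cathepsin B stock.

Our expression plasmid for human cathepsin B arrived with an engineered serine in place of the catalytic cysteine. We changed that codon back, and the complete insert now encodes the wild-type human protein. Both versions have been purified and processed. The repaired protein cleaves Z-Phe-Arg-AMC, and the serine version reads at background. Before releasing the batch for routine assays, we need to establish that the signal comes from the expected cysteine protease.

Use the standard inhibitor check, and require the batch to pass it. That requirement can mislead when cysteine is restored to a naturally inactive paralog, whose other substitutions may leave it active but poorly inhibited. This insert encodes ordinary wild-type cathepsin B, so there are no such substitutions and normal sensitivity is expected.

1. Dilute the processed enzyme into citrate-phosphate buffer at pH 5.5 with 2 mM DTT. The catalytic cysteine must be reduced to react with either substrate or inhibitor.

2. Test a short dilution series and choose a concentration that gives a straight trace. Substrate depletion would otherwise lower the uninhibited rate and distort the comparison.

3. Set up substrate blanks, the serine version, a mock activation, and a trusted cathepsin B lot. These reveal background cleavage and show whether the reagents work.

4. Preincubate aliquots for fifteen minutes with 10 µM E-64, 1 µM CA-074, or vehicle. E-64 tests for a papain-like cysteine protease, while CA-074 is more selective for cathepsin B. Equal waiting times keep decay from being counted as inhibition.

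5. Add Z-Phe-Arg-AMC to 25 µM in a final volume of 200 µL and read for thirty minutes. Use initial slopes, since they best reflect the enzyme present at the start.

6. Divide each blank-subtracted inhibited slope by the blank-subtracted vehicle slope. This gives residual activity, which should be no more than a few percent.

7. Release the batch if both inhibitors nearly abolish cleavage, the negative controls stay at background, and the uninhibited rate is comparable to that of the trusted lot.

8. Hold the batch if substantial activity remains. If the trusted lot also resists, replace the inhibitor stocks. If only the new batch resists, suspect a contaminating protease and repurify it.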